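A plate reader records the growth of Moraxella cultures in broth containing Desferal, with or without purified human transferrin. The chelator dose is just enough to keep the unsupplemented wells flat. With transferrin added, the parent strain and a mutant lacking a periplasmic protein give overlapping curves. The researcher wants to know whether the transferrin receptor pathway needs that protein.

Write the iron supply as M + L + R, representing medium iron, iron presumably leaking from transferrin, and receptor-delivered iron. Growth requires a supply above some threshold T.

Flat wells establish only M < T. Adding transferrin introduces both L and R, so growth demonstrates R only if M + L < T. A receptor-null strain has R = 0 and tests exactly this.

Therefore, titrate Desferal in this broth until that strain fails while the parent thrives. Retest the candidate at both ends of that range, since severe chelation can make a merely helpful protein appear indispensable.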